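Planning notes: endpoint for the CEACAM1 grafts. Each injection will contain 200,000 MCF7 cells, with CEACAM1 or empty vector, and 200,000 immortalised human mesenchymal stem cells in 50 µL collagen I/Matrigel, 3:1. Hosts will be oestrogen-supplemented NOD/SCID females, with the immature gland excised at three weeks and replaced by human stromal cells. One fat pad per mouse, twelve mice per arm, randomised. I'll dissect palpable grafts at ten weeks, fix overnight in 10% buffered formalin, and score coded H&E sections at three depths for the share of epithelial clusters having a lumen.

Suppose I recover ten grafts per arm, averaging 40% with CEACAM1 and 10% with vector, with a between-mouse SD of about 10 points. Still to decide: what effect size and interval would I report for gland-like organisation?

Let's start with what the score responds to, which is a space surrounded by epithelial cells on H&E. If CEACAM1 did nothing, what could still give us that picture? Mouse mammary ducts are the obvious candidate, since they have lumens and the stain doesn't identify species. But we remove the immature gland at three weeks, before its ducts have spread through the fat pad, so that source should be gone. An occasional incomplete clearance would give recognisable, orderly ducts in either arm. To explain this result, remnants would have to supply about a third of all clusters in the CEACAM1 arm alone, which is implausible.

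We could also mistake central necrosis or shrinkage clefts for lumens. These usually have debris or ragged edges, whereas a true lumen has cells arranged around a smooth border. Both arms share the same matrix, stromal cells and fixation, so the vector arm's 10% already reflects that background along with MCF7's own lumen formation. We have no good reason to expect another 30 points from artefact.

Then we have two unrecovered grafts per arm. Equal losses needn't be unbiased, but even if both missing CEACAM1 grafts had scored zero and both missing controls 40%, we would still have about 33% against 15%.

So we can use the mouse as our unit, combining the three depths into one value. The difference is 30 points, and its standard error is 10 × √(2/10), or about 4.5. With 18 degrees of freedom we multiply by 2.10, giving a margin of 9.4. We report that CEACAM1 increased the share of lumen-bearing clusters by 30 percentage points, with a 95% confidence interval of about 21 to 39, among palpable grafts at ten weeks, with ten of twelve recovered in each arm.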